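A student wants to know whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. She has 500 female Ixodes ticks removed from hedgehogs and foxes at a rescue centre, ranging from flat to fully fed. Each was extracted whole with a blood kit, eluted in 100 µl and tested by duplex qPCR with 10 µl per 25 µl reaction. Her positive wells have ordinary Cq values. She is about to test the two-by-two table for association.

**Question 1. Why is her table not ready for analysis?**

Some negatives may be failed reactions. Extracts of ticks taken from hosts can be inhibitory, even when the ticks are flat and a blood kit was used. Typically a target either vanishes or amplifies normally, so ordinary Cq values offer no reassurance. Extracts that lose both targets inflate the double negatives and can create an apparent association. Extracts that lose just one turn coinfections into single infections. She cannot tell the net bias from the table.

**Question 2. How should she find a trustworthy template volume?**

Her starting point is 2 µl of undiluted extract per 25 µl reaction. Experience differs among laboratories, so she must verify it with her own reagents. She selects 40–50 test-negative extracts spanning both hosts and all feeding stages, without substituting unfed ticks. She spikes the master mix with both targets, at 10,000 copies each per reaction, and runs each extract at 2, 5 and 10 µl beside a spike-only control.

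She checks Cq, but above all she counts complete failures for each target. Only a volume with none is acceptable, even if that means going below 2 µl. No failures in n extracts puts the upper 95% limit near 3/n, which is about 7% for 45.

**Question 3. How does she then answer her original question?**

She retests, in duplicate at the validated volume, every extract negative for either organism. Single positives must be included, because one amplifying target does not clear the other. She then rebuilds the table and tests for association. Adjusting the old counts by the spike failure rate would be wrong, since selected negatives overrepresent inhibition.

She should also state her sensitivity. For N copies in eluate volume V, testing a total volume v detects at most 1 − exp(−Nv/V). Two 2 µl wells detect at best 98% of extracts holding 100 copies, and lighter infections need more replicates.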